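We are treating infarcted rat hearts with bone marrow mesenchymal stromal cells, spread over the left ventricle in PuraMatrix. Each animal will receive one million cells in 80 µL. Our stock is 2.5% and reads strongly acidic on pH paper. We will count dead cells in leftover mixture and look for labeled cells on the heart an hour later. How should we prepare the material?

The usual precaution is to bring the peptide to pH 7 with NaOH, but this clumps it and kills more cells. Consider how each readout arises.

Living cells on the heart equal cells applied × fraction retained × fraction of those alive. Survival tolerates an hour at pH 4–5 but falls after neutralization, probably because of the clumps. Retention probably depends on peptide finishing its assembly on the tissue. Sonicating the clumps thus rescues survival, yet leaves fragments that are almost all shed within an hour, even if they cling to glass.

To keep both fractions high, omit the base and use 0.8–1.0% peptide. Less holds poorly, and 1.2% or more harms cells.

For 0.9%, you need 80 × 0.9 ÷ 2.5, or 29 µL, of stock, sonicated to thin it. Make this up to 40 µL at about 10% sucrose. Once the heart is exposed, gently combine it with the cells in 40 µL Hanks' balanced salt solution and apply dropwise. The neutralization evidence is limited, so keep both readouts and include a saline viability control.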